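When testing artificial saliva extracts on oral cells, it is natural to treat protein-free saliva as inert, especially if viability is normal. Yet in primary oral epithelial monolayers in EpiLife, 24 hours with 5–20% v/v protein-free DIN 53160-1 saliva raises IL-8 dose-dependently, by up to about 15-fold, while MTT viability stays normal. That background can mimic or mask a product effect. Its cause is unknown.

Vehicle effects differ by recipe, cytokine and model. Protein-free saliva also raises IL-6 in these monolayers. Complete saliva, containing mucin and enzymes, raises their IL-8 but lowers their IL-6, and raises both in gingival fibroblasts.

Three-dimensional EpiOral tissues show no consistent IL-8 rise over apical buffer with either recipe, even undiluted. Barrier or receptor differences are possible but unproven explanations, and the contrast could instead reflect different media and controls.

Don't assume that full-thickness tissue with complete saliva is the cleanest pairing. Both recipes lower IL-6 in full-thickness ORL-300-FT, and undiluted complete saliva raises 8-isoprostane by half or more there and in partial-thickness ORL-200. ORL-200 with protein-free saliva shows fewer vehicle effects.

1. Titrate blank saliva against every planned endpoint, which reveals effects that MTT misses. For monolayers, test 5, 10, 15 and 20% against medium alone. For tissues, apply 20–100% apically, with buffer and air-exposed controls.
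2. Where feasible, use 3D tissue to avoid the large IL-8 background. If you need epithelial monolayers and their blank responds, first try less saliva or extraction in culture medium, then remeasure, as neither is an established fix.
3. If you compensate with a stronger extract, measure its contents. Expect to miss about a third of the nicotine at 30% w/v snus loading, versus about a sixth at 10%.
4. Hold total saliva constant across doses, compare each extract with its matched blank, and report the blank's own effect.

Both recipes remain reasonable for viability-only assays, although undiluted complete saliva slightly lowers full-thickness viability. The large IL-8 rise with protein-free saliva is established only in epithelial monolayers, but don't assume that gingival fibroblasts are unaffected. Whether these patterns hold for other donors, cell lines, tissue models, media, recipes, exposure times or product-containing saliva isn't established, and don't assume that doses below 5% are inert.

Before testing products, measure IL-8 in your own system with the intended blank, medium or buffer alone, and a known inducer with and without saliva. A flat blank counts only if the inducer still works in saliva. Choose the recipe, percentage and model together from measured blank responses, never from viability alone.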